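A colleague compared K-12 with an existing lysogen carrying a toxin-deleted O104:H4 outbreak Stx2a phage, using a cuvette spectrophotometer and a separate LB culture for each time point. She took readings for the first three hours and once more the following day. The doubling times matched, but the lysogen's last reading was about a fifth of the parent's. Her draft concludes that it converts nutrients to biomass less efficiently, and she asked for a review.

The overnight gap could hide a crash. Outbreak-phage lysogens can grow normally in plain LB, then drop early in stationary phase to roughly 10-30% of the parent's final OD, apparently through spontaneous induction. This does not extend to all Stx2a phages, since uninduced 933W lysogens can release no detectable phage. Your deletion derivative and aeration also need checking.

Sample throughout 24 hours. In each medium, measure ΔCt = Ct(phage) − Ct(chromosome) by qPCR on the exponential starter and final whole culture. The copy increase is 2^(starter ΔCt − final ΔCt). A large increase with falling OD supports lysis, so withhold the metabolic conclusion for now.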